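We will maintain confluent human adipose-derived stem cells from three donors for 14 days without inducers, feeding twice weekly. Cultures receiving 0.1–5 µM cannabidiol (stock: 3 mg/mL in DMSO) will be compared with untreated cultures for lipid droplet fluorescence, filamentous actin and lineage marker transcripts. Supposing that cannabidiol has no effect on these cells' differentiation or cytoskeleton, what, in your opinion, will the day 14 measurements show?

The treated cultures receive DMSO as well as cannabidiol, whereas the controls receive neither, so the first thing to consider is whether the solvent could produce a difference by itself. Cannabidiol has a molar mass of about 314 g/mol, making the stock roughly 9.5 mM. The highest dose is therefore a dilution of about 1,900-fold, giving 0.05% DMSO, and the lowest gives about 0.001%. Appreciable effects on differentiation and actin generally need concentrations approaching 1% or more, and 0.1% is routinely tolerated. Each feed replaces the medium, so the solvent does not build up over the fortnight. It is unlikely to shift these measurements detectably.

Time in culture will have some effect. Cells held at confluence for two weeks deposit matrix, align with their neighbours and may acquire a few small lipid droplets or drift in marker expression. Those changes occur in treated and untreated cultures alike. The three donors may also differ in baseline values, so each dose is best compared with its own donor's control.

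At day 14, I would expect treated and untreated cultures to be indistinguishable within experimental variation, with no dose trend from 0.1 to 5 µM. Both should show low lipid droplet fluorescence, fibroblast-like cells with prominent actin stress fibres, and lineage marker transcripts near uninduced levels, giving fold changes close to one.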